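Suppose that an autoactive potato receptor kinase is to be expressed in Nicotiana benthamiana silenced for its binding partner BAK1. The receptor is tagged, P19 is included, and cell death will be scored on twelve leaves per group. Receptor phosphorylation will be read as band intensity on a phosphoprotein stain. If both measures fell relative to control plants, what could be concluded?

The design removes an entire component to test one of its activities. Anything else that the component sustains goes too, and the combined damage is charged to that one activity. A dispensable bacterial gene can seem essential in this way, possibly because deleting it also lowers expression of vital genes downstream.

Here the dependent neighbour could be the receptor itself. Fewer molecules would give less death and a fainter band even if each signalled normally, overstating the need for BAK1 in signalling. Silencing BAK1 does lower the autoactive receptor SOBIR1, even though disabling SOBIR1's kinase raises it. Whether the potato receptor follows suit must be measured.

The result would therefore show only that silencing weakens the response. Immunoprecipitate the receptor from equal total protein before collapse, at about 40 hours, and regard the phenotype as confounded if less is recovered. Then, in unsilenced plants, compare wild-type BAK1 with the dominant-negative variants D416N and C408Y. Claim a signalling role if, at comparable receptor levels, the variants reduce both death and the ratio of phosphoprotein stain to total protein stain in the receptor band.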